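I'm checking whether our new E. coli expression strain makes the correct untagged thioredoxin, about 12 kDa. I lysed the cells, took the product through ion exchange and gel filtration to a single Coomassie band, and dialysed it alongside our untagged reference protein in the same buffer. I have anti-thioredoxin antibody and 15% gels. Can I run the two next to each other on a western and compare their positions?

Your product has been purified and now shares a buffer with the reference, so the direct comparison is appropriate. Extra care is needed when a small protein is loaded in whole-cell lysate, which can slow it relative to an identical pure standard, as has been seen for CfaB. In that situation, the positional reference should be standard mixed into lysate lacking the target. Your columns have removed the bulk cell material, so you have no need for that lane.

Prepare equal amounts of product and reference in the same reducing SDS sample buffer, and heat them together. Load equal volumes in neighbouring lanes beside a low-range ladder. Transfer to a 0.2 µm membrane, probe, and choose an exposure that keeps the bands sharp.

An immunoreactive band level with the reference near 12 kDa supports the identification. If you see a reproducible offset, take it seriously as a possible difference between the proteins, and check the construct and look for degradation. A gel can miss small changes, so use intact mass measurement if you need to establish the exact mature form.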